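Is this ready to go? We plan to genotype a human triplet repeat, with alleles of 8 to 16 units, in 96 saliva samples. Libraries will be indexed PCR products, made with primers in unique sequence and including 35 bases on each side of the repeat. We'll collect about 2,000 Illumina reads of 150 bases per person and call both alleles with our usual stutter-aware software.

Counting repeats with short reads can go wrong even when the allele fits in a read. In 40× genomes, longer normal alleles of an Alu-embedded triplet repeat are often called differently from long-read amplicons, which are the better choice there. The probable cause needs randomly placed reads, few of which cross the whole tract, and it is worsened by flanks that are hard to map.

Your reads aren't randomly placed. Each starts at a primer, and your longest insert is 48 + 70 = 118 bases, so essentially every good read covers the repeat and both unique flanks. Neither allele will lack spanning reads. Go ahead with the 150-base run, and call the genotypes with your usual software.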